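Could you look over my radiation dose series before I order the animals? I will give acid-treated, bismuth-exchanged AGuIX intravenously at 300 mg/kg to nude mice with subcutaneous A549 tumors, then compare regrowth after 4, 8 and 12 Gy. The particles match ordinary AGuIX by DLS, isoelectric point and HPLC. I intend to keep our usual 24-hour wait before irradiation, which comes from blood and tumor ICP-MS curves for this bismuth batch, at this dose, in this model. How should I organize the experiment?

Keep your 24-hour wait. Timing goes wrong when a modified particle inherits its parent's interval on the strength of matching bench tests. In mice like yours, acid-treated, bismuth-exchanged AGuIX circulates longer than ordinary AGuIX and stays in tumor for a day, whereas the parent washes out within hours. Your interval, however, comes from the blood and tumor curves of the very batch you will inject, at the same dose and in the same model. Whatever the exchange did to clearance is already included in those curves.

Organize the series as follows.

1. Let the tumors reach your usual starting size, then randomize the mice so that starting volumes are balanced across groups.

2. Set up a vehicle group and a particle group at each of 0, 4, 8 and 12 Gy. The unirradiated pair shows whether the particles affect growth by themselves, and the other pairs show what they add to radiation.

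3. Inject 300 mg/kg intravenously, or an equal volume of vehicle. Stagger the injections to match the order in which the animals will reach the irradiator the next day.

4. Irradiate each tumor 24 hours after that animal's injection, with your normal anesthesia, positioning and shielding. Handle the 0 Gy mice the same way with the beam off.

5. Record tumor volume and body weight on your regular schedule, with the person holding the calipers blind to group, and apply your approved humane endpoints.

6. Calculate the time each tumor takes to reach a preset multiple of its starting volume. Subtract the corresponding unirradiated group's time to obtain growth delay, and compare particle with vehicle at each radiation dose.

Order the animals for those eight groups and book the irradiator for the day after injection.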